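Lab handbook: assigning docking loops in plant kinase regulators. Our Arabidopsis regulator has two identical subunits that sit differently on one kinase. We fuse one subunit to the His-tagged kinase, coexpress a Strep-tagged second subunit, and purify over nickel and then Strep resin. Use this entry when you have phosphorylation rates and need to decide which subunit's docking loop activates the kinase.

1. Prepare wild type, both single loop deletions and the double deletion. Include kinase alone and unfused mixtures to establish basal activity and activation by free regulator.
2. Run early and late Strep fractions on a gel, and pool only early, stoichiometric ones. Homodimers carry two Strep tags and elute later.
3. Gel-filter cold and assay promptly. Cold may slow separation, but clean material can separate again.
4. Above all, measure every construct by size exclusion with multiangle light scattering at assay temperature, in assay buffer. Look for free homodimer and species near twice the expected mass. Kinase contacts can hold the assembly together, so deleting the fused subunit's loop can release its neighbor despite an untouched dimer interface. The released chains form wild-type dimers that may activate the kinase and conceal the defect.
5. Compare rates with the controls. A mutant resembling the unfused wild-type mixture may depend on free regulator.
6. Call a loop dispensable only if its deletion stays active and intact, without subunit exchange. Label rates from unstable preparations as mixture rates, since even low activity could reflect disassembly.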